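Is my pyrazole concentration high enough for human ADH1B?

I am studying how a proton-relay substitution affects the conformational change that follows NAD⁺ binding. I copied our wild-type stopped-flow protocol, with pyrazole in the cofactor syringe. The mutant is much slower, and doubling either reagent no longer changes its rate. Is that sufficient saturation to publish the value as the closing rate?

Best answer: You have shown that binding no longer limits the rate. However, bound pyrazole still has to shed a proton and bond to NAD⁺, and no concentration speeds that up. Your substitution could slow exactly this chemistry.

Change the trapping ligand. Trifluoroethanol forms no adduct, and caprate has no proton to lose. For each of the three, mix enzyme with varied NAD⁺ and ligand, and record tryptophan quenching (295 nm excitation, 320–340 nm emission). Extrapolate to saturation for both mutant and wild type.

Assuming these ligands bind the already closed protein, closing and reopening cannot depend on which one you picked. If the mutant's deficit largely disappears with another ligand, your original number mostly reflects pyrazole chemistry. If all three agree, your assay stands.

For publication, fit the fastest ligand's traces together by numerically integrating the whole mechanism, with a separate fluorescence factor for every enzyme species. Call the resulting constants model-dependent, because that ligand may still contribute some delay.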